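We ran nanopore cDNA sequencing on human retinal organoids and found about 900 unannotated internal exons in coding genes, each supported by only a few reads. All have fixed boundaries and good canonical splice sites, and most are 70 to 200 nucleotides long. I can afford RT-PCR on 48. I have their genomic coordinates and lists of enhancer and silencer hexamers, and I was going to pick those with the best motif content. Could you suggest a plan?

Score every candidate against its own neighboring introns, which you must fetch from the genome because spliced reads lack them. Real exons tend to be richer in enhancers and poorer in silencers than their surroundings. Exonic counts alone would spend your primers on stretches that merely lie in favorable regions.

Working on the sense strand, trim 3 nucleotides from both exon ends. Collect 100 intronic nucleotides per side, beyond the 20 just upstream and the 6 just downstream. For each list, scan the three pieces separately and find the fraction of positions covered in the exon (De) and pooled flanks (Di). Compute (De − Di) / max(De, Di), or zero if both are zero.

Start your shortlist with silencer scores below −0.22 and enhancer scores above +0.14, tuning these by cross-validation on known exons and pseudo-exons. Silencers gain most from including the flanks.

Judge antisense Alu candidates against Alu pseudo-exons, since even unspliced copies are silencer-poor. Your exons may also be rarely included, which weakens contrast, so keep modest scorers for a later round.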